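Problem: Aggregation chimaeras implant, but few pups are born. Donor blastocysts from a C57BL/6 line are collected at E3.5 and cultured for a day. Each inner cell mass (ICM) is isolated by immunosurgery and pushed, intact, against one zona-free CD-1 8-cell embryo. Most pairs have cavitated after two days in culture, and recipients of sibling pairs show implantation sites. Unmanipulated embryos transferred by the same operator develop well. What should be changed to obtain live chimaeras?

Likely cause: The ICMs are attaching in random orientations. At this stage they have an epiblast face and a polarised primitive endoderm (PE) face, and they cannot make trophectoderm. PE left facing outward stays on the surface in place of host trophectoderm, giving embryos that implant but fail before term. Trophectoderm probably cannot spread over another polarised epithelium, although this explanation is unproven.

Remedy: Put the PE face against the host blastomeres.

1. Use donors with a live PE reporter such as Pdgfra-H2B-GFP, preferably with hosts of another colour. A ubiquitous label cannot distinguish the faces.
2. After immunosurgery, find the PE under a fluorescence stereomicroscope. Orient any ICM whose PE has formed a layer, whatever its nominal age.
3. Place ICM and host, apart, in M2 with 300 µg/ml phytohaemagglutinin.
4. Under fluorescence, turn the PE towards the blastomeres, then nudge the two together until they adhere.
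5. Rinse in M2 and culture each pair in KSOM under oil. Recheck orientation in the well, since a loose ICM could roll.
6. Transfer to the oviducts of day-one pseudopregnant recipients after about 24 hours, or culture for 48 hours to score lineages.

Verification: Cavitation and implantation do not show success. Reporter signal on the outer surface indicates failure. Stain a pilot batch for CDX2 and confirm that continuous trophectoderm encloses every donor cell.

If no reporter is available: Orienting by morphology is untested. Consider E3.5 ICMs, which need no orienting and can give live chimaeras. Alternatively, prevent PE formation by culturing donors from the 8-cell stage for 72 hours in 500 nM PD0325901 and 100 nM PD173074. The host then supplies the PE and normal blastocysts form, but development to term is untested.

Limits: This advice rests on cultured donors. It has not been tested for freshly flushed E4.5 donors, dissociated cells, injection or sandwiches between two hosts.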